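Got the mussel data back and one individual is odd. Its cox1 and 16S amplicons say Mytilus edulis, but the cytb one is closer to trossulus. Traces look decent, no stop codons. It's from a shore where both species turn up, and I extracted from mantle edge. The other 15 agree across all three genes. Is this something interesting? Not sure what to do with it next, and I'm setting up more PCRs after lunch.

Possibly, but my bet is that your cytb primers picked up a second mitochondrial genome. Male Mytilus carry a divergent, paternally inherited type, and even mantle edge can contain some. In a hybrid, it could come from the other species.

Before lunch, compare all three sequences with annotated female-type and male-type mitogenomes from both species. A male-type cytb match would largely explain it. Don't rely on BLAST species labels, because Baltic trossulus often carry edulis mitochondria.

The next candidate is a tube mix-up or contamination, especially if the cytb exactly matches another of your mussels. This afternoon, repeat all three genes from the original DNA and, if possible, a fresh extraction of well-rinsed adductor muscle, with a blank. Add the nuclear marker Me15/16, which gives about 180 bp for edulis, 168 bp for trossulus and both in many hybrids, on a 3% gel. Check the gonad for sperm too, if you kept it.

If the original DNA now gives edulis cytb, it was probably a mix-up. If only the adductor does, that points to two genomes. If cytb stays trossulus, check the new cox1 and 16S too, since occasionally it is the two agreeing genes that came from the wrong tube. If the conflict persists in both extracts, try different cytb primers, then sequence one long amplicon spanning cytb and cox1. That would help separate a nuclear copy from a true recombinant, which does occur in Mytilus and would be worth following up.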